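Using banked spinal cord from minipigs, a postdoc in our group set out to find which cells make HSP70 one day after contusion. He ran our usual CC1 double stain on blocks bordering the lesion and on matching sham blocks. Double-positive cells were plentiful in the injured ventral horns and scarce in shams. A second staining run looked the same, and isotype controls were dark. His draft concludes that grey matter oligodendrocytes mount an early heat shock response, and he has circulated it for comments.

My main concern is that the cell assignment rests entirely on CC1. In contused mouse cord, nearby grey matter neurons can become CC1-positive within a day, although the marker remains serviceable in white matter and in sham grey matter. That finding has only slight, qualitative support and is not established for pigs. Still, stressed neurons can make HSP70, so he should test the possibility directly.

Repeating the stain would simply reproduce any neuronal labelling. Isotype controls do not identify cells, and shams cannot expose a change that requires injury.

What he has measured is f × N + (1 − f) × O, where f is the neuronal proportion of the CC1-positive population, and N and O are the HSP70-positive proportions of those neurons and of real oligodendrocytes. HSP70-rich neurons joining that population could produce his result while O stayed constant.

He should begin by scoring grey and white matter separately at matched distances from the impact. Next he should combine NeuN with CC1 and HSP70, and compare cell-by-cell CC1 and NeuN overlap in injured and sham horns to estimate f. He should also examine cell shape, because damaged neurons may stain poorly for NeuN. A big soma with a big, pale nucleus points towards a neuron.

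The deciding step is to require nuclear SOX10 together with CC1 for every grey matter oligodendrocyte. He can then recompute HSP70 positivity per pig for confirmed oligodendrocytes and for neurons, and ask whether the oligodendrocyte increase is still there. If it is, his conclusion stands. An increase in white matter would support a response in that compartment only.

For now, the draft should read, "HSP70 was present in grey matter cells of unresolved identity, which may be neurons." Even the phrase "consistent with oligodendrocytes" would suggest more than these images show.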